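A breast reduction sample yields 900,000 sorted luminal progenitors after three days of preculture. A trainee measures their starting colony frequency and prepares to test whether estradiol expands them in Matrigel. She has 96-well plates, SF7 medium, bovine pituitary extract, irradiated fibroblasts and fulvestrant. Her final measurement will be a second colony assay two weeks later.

**Which cells belong in the gels, and why?** Only the progenitors belong there, at 50,000 per 50 µL of growth factor-reduced Matrigel, a density at which they can persist unaided. Fibroblasts seem helpful because the colony assay needs them, but they elevate progenitor frequency without hormone. An approximate doubling by estradiol can then look negligible.

**How should she run the comparison?** Working without phenol red, she establishes cultures for one week with 100 µg/mL extract. For week two, she replaces the extract with vehicle, 10 nM estradiol, 500 nM fulvestrant, or the combination. She then replates every arm on feeders and calculates colonies per epithelial cell plated.

**What would make the result believable?** Not all labs see the same behavior, so she must confirm that vehicle remains near input and fulvestrant blocks the increase. She should also rest spare gels for 48 hours in 5% charcoal-stripped serum, then compare PGR, GREB1, H19 and ESR1 after 24 hours with or without estradiol. Treatment day seven is worth considering too. PGR typically increases, although static PGR and TFF1 alone cannot establish failure.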